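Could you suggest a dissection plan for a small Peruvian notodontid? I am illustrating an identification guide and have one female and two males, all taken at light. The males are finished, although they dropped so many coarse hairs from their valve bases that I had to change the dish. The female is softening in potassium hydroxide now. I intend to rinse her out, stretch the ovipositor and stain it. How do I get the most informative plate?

Take your first publication photographs before you rinse her out or stretch anything. Your males shed genital setae, and she may carry some. Female Mimallonidae can hold such setae in pouches beside the papillae anales, where simply extending the tip can push most of them out. That is sparsely documented and may not apply to your moth, but you have only one chance to look.

Photograph the males' shed hairs, then switch to clean tools and ease her into fresh dilute ethanol. Make focus stacks of the withdrawn tip from above and below, removing only obstructing scales. Write down where any pouches lie and how full they are.

Next, coax the segments out under the microscope. Catch whatever escapes in labeled vials, keeping her left and right apart, and shoot both views again. The paired images will show whether anything was lost.

Compare the catch with the males' hairs and her own for size and shape, and search the pouch lining for sockets. A match with the males suggests transfer without proving conspecificity. If nothing is lodged there, clean and stain normally.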